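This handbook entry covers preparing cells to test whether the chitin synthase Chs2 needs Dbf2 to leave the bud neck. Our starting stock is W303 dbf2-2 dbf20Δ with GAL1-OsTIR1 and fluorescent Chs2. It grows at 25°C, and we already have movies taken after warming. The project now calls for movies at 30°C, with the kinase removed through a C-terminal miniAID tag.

1. Introduce CDC14-TAB6-1 before tagging, and confirm it by sequencing. This dominant allele loosens Cdc14 anchoring downstream of Dbf2. Without it, either one or three miniAID repeats kill this strain, even uninduced.
2. Add 3×miniAID-kanMX, selecting with G418 at 25°C. Sequence dbf2-2, because recombination can remove its mutations.
3. Spot clones at 30°C on YPD and on galactose with and without auxin. Only galactose plus auxin should stop growth, showing that the degron remains effective.
4. Film controls carrying the same bypass, because deregulated Cdc14 could itself affect Chs2.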